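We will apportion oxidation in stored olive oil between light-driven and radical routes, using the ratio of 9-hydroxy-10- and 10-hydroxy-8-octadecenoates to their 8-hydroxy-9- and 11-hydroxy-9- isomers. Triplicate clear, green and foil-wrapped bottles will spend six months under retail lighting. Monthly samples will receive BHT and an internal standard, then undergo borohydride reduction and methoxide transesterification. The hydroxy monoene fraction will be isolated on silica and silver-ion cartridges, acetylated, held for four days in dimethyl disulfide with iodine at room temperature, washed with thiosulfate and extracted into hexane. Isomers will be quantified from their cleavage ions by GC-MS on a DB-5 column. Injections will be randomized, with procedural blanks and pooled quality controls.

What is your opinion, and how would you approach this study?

The ratio makes mechanistic sense to me. Singlet oxygen converts oleate into only the 9- and 10-hydroperoxides, whereas radicals give all four positions in similar amounts, so values above roughly one indicate a singlet contribution. Material should be plentiful, since even 1 mmol/kg means roughly 300 micrograms per gram of oil. BHT and reduction limit further oxidation, and the cartridges remove competing oleate and dienes.

My main concern is what else can happen during four days with iodine. These analytes are allylic acetates, mostly trans, and both that geometry and the neighboring acetoxy group should slow disulfide addition. That gives iodine and traces of acid time to promote acetate migration or substitution. An allylic shift turns the 9-acetoxy-10-ene into the 11-acetoxy-9-ene, and the 10-acetoxy-8-ene into the 8-acetoxy-9-ene, exchanging numerator and denominator. As a rough illustration, 10% conversion each way would turn a true ratio of nine into 4.6. Light-driven oxidation would look more radical, while pooled controls could still agree perfectly. The adducts are also unnecessary, because trimethylsilyl ethers of these alcohols already fragment diagnostically.

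I also need to compare oxygen supply with demand. A half-liter bottle holds at most roughly 0.5 mmol dissolved and 0.2 mmol in its headspace, enough to add only about three peroxide units. Illuminated oil could consume that well within six months. If the same bottles are opened monthly, each opening supplies a substantial new dose, so the results could partly reflect sampling.

I would run the study with two changes. First, replace acetylation and disulfide treatment with silylation, comparing ions at m/z 227 and 271 against 241 and 285, calibrated with photosensitized and dark-autoxidized methyl oleate. Second, use unopened bottles at each time point, interpreting increases over the starting oil. I am unsure how extensive the rearrangement would be, but fairly confident that both risks are worth removing.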